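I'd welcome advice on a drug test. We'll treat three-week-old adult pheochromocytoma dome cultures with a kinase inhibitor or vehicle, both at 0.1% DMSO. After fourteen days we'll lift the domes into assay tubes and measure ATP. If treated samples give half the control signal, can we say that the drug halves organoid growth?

Solvent toxicity wouldn't explain that difference, since DMSO is matched. However, you're assaying a piece removed from each culture, and a target concentrated in what stays behind will barely register. A crab's hormone-storing organ can likewise seem emptied when dissection has merely missed its small, hormone-rich regions.

Your tubes may contain few organoids. In these cultures they can arise outside the dome from about day 14, whereas the interior forms a network and then a dense cluster. The lower signal could reflect a smaller cluster, with the organoids unaffected.

Scan entire wells before dosing and weekly afterwards, counting and sizing organoids separately from clusters. Change medium gently by hand, checking it for loose organoids. At harvest, keep the medium and rinse the floor before dissolving the dome. Assay dense clusters separately, and rescan the emptied wells to check your recovery.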